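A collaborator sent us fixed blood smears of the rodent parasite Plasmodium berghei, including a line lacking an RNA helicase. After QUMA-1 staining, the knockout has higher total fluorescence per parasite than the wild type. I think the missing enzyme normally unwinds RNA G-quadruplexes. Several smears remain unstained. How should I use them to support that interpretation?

Ordinarily you would equate brightness with RNA quadruplexes, but that risks counting DNA. Unlike human cells, fixed P. falciparum appears to owe much of its QUMA-1 staining to nuclear DNA. The evidence is thin, so check whether your species behaves similarly.

Before staining, expose permeabilised smears of both lines to DNase (about 0.12 U/µl), RNases A and T1, or plain buffer for one hour at 37°C. Confirm DNA loss with DAPI and compare equivalent stages. Your interpretation gains support only if the extra fluorescence withstands DNase and vanishes with RNase.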